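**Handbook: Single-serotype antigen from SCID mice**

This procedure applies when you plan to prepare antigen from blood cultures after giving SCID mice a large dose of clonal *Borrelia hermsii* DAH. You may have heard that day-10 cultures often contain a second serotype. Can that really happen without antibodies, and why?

Yes, most such cultures are mixed. Gene conversion switches the expressed vmp gene independently of antibody, and no adaptive response removes the founder. The switch itself might occur in the stock, the animal or the culture tube.

1. Type the inoculum and day-3 and day-10 blood, before and after outgrowth, to locate where variants first show.
2. Include a known mixture, because "pure" depends on your detection limit.
3. When only late samples are mixed and yield allows, try a day-3 harvest, and type it before use.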